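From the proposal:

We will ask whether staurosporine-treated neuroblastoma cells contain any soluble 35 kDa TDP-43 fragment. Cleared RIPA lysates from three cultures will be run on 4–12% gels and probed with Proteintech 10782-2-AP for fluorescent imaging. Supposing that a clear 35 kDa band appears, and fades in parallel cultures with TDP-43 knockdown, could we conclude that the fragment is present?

Review: You are seeking a processed form with a reagent best known for the intact one. Detectors can respond unequally to such relatives, making the poorly seen one look scarce or absent. This antibody can indeed miss the fragment at basal levels, for reasons unknown. Results elsewhere are mixed, so a study of basal amounts would need to check it against Abcam ab57105.

It might under-report your fragment too. However, that error only removes signal, and your claim rests on a band being there. Poor sensitivity cannot create one, and the knockdown ties it to TDP-43.

Your conclusion would therefore stand. Go ahead with the polyclonal, show the treated and knockdown lanes together with size markers and a loading control, and report that the treated cells contain the soluble fragment.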